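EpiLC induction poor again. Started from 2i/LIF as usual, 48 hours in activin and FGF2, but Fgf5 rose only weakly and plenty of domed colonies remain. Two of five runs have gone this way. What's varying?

My best bet is the state and density of the cells going in. Dense starter cultures, clumps and heavy plating all delay naive exit and leave domed colonies. Use subconfluent cells at a fixed interval after passage, dissociate fully, and wash twice to remove 2i/LIF. Plate about 100,000 cells per well of a 12-well plate in N2B27 with 20 ng/ml activin A, 12 ng/ml FGF2 and 1% KSR, changing the medium at 24 hours.

Next I would suspect the FGF2, which loses activity quickly when warm. Use single-use aliquots and add both factors just before feeding. Check whether the two failures shared an older aliquot or a batch of N2B27 or KSR.

Poor coating also keeps colonies rounded. Use fibronectin at about 16 µg/ml for an hour at 37°C, and don't let it dry.

To separate these, split one starter culture across half, usual and double density, each with current and fresh factors. Good wells should be flattening by 24 hours. At 48 hours, check that Otx2 and Fgf5 rise while Klf4 and Esrrb fall, using RNA from a good run for comparison. If every well fails, thaw an earlier passage and make fresh N2B27.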